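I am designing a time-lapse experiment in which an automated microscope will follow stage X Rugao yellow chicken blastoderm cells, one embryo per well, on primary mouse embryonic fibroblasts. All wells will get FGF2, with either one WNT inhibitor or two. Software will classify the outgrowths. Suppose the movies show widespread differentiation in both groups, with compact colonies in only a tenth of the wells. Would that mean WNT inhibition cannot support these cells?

No, that is roughly what I should expect from my feeders, whether a camera or a person does the scoring. Primary fibroblasts give this poor yield even with two inhibitors. On STO fibroblasts, a single inhibitor with FGF2 gives colonies from around three quarters of embryos, and the pair gives them from nearly all. Both of my groups would share the same handicap. The movies would not explain it, either, and it remains unknown whether primary fibroblasts are unsuitable in general or only in some preparations.

I need inactivated STO under the cells. My reference condition will be avian knockout serum replacement medium with 4 ng/mL FGF2, 2 µM IWR-1 and 2.5 µM XAV-939. To assess our primary batch, I can divide pooled spare cells between the feeders, at one embryo's worth per well and equal live feeder density, and compare images at two to three days.

I'll check passaging and pluripotency in the single-inhibitor group and film well before passage six, when even the reference cultures begin to decline. The inhibitor comparison goes on STO.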